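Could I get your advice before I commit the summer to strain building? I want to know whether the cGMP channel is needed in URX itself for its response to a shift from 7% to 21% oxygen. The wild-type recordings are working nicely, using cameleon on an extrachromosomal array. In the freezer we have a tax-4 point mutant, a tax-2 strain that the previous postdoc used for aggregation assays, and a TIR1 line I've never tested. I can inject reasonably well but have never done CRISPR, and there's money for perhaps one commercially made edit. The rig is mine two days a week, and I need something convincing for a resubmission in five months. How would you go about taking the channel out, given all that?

I'd use the tax-4 mutant with URX rescue, which should fit five months without CRISPR.

1. Sequence the allele, ideally a null such as p678, and cross in your existing cameleon array. Keep dim animals, since channel loss can weaken some promoters. Skip tax-2 unless its allele and npr-1 background are known. It may be the promoter allele p694, which might not act as a null in URX.
2. Inject tax-4 cDNA with an SL2-linked mCherry at about 10 to 25 ng/µl. Use the flp-8 promoter, since gcy-32 also covers AQR and PQR, and check expression in the mutant.
3. Image wild type, mutants and two rescue lines together, about 15 animals each, with siblings lacking the rescue array as controls. If mutants are dim, lengthen exposures for all groups.

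Loss and rescue strongly support action in URX. If reviewers explicitly demanded cell-specific removal, order a degron-tagged tax-4 now and inject URX-driven TIR1, as your untested line may express elsewhere. Compare animals with and without 1 mM auxin, including no-TIR1 controls.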